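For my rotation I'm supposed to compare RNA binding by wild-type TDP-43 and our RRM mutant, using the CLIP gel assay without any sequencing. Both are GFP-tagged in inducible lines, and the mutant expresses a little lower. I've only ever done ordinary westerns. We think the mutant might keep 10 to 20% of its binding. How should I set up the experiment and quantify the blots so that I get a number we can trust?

Measure crosslinked RNA per unit of immunoprecipitated protein, and run a wild-type dilution series on the same gel to show that you can detect 10 to 20%. The assay is essentially an IP western with an RNA labelling step.

First titrate doxycycline to roughly match expression, and check that the mutant is still nuclear and soluble. Use one 10 cm dish per condition: wild type and mutant, each with and without UV, plus GFP alone with UV. An RNA-binding-dead mutant such as 5FL makes a useful floor. Irradiate on ice with the PBS removed and lid off, at 254 nm and about 150 mJ/cm².

Lyse, treat with DNase, equalise total protein and digest with RNase I. Pilot a few tenfold dilutions and choose one that gives a compact band. Capture on GFP nanobody beads and wash with 1 M NaCl and detergent. The beads also tolerate urea washes, which help remove endogenous TDP-43 that associates with your mutant. Dephosphorylate and ligate an infrared adapter, or label with PNK and phosphorus-32 if your lab is set up for it. Run a Bis-Tris gel, transfer to nitrocellulose, image the RNA, then probe that membrane for GFP by fluorescence in another channel. The fusion runs near 70 kDa, with labelled complexes above it.

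Load wild-type eluate at 100, 50, 25, 12.5 and 6.25% to check that both signals are linear. On unsaturated images, draw identical RNA boxes, subtract the matching no-UV signal, divide by the GFP band, and express mutant relative to wild type on that blot. Keep the no-UV lanes on every blot, because some nitrocellulose products retain enough uncrosslinked RNA to rival the 10 to 20% you're looking for. Do three or four independent inductions on the same membrane product and report every ratio with a geometric mean and confidence interval.

Aim for background well below the mutant's signal, ideally a few percent of wild type. If the pilot's no-UV lanes stay high despite stringent washes, split the eluates across two membrane products and use the one with the better +UV/no-UV ratio. If the mutant is indistinguishable from background, report an upper limit, or scale up if both are simply faint. Finally, call the result relative crosslinking, because mutating the RRM's aromatic residues can reduce crosslinking more than binding. If that applies, confirm it by fluorescence anisotropy with UG-repeat RNA.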